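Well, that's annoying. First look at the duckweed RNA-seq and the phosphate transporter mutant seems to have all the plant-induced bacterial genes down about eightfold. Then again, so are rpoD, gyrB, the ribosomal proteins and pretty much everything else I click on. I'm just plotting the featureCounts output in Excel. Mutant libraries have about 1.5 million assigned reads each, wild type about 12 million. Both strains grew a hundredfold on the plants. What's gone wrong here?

Most likely nothing has gone wrong with the biology. You're plotting raw counts, and 12 million divided by 1.5 million is eight, exactly the drop you see everywhere. featureCounts doesn't correct for library size.

1. For a quick look in Excel, divide each count by its column's total bacterial counts and multiply by a million, leaving out rRNA genes. Expect rpoD and gyrB to come out roughly level.
2. For the real comparison, give the raw bacterial counts to DESeq2 or edgeR, which handle normalization and replicate variation. Check that replicates cluster on a PCA and that the MA plot centers on zero, then see whether the plant-induced genes still stand out.
3. To explain the depth gap, compare the alignment logs and featureCounts summaries. Fewer total reads points to uneven pooling, while a larger duckweed share suggests less bacterial RNA in the harvest. Similar bacterial alignment totals with fewer assigned reads suggests rRNA carryover or different counting settings.

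The equal growth argues against a major colonization defect, and 1.5 million reads per library is usually enough to see substantial changes in reasonably expressed bacterial genes, provided they're mostly mRNA. I'd only sequence the mutant libraries deeper if the genes you care about have just a few tens of reads or fewer.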